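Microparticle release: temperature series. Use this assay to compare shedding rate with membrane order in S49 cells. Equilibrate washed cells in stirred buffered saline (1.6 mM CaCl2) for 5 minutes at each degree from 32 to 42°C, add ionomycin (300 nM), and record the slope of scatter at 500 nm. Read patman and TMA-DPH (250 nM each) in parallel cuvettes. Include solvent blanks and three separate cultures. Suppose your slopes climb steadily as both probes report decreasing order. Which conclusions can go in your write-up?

A washed S49 cell spends five minutes warming in stirred saline, keeping its cytosolic calcium low until ionomycin arrives. Calcium then rises, lipids scramble, cytoskeletal attachments loosen and vesicles bud. Because this response cannot simply be reset, each temperature requires a fresh aliquot, so no cell experiences the entire series.

The first concern is whether cells at 41 or 42°C are already injured when stimulated. They will begin a heat stress response, but substantial death generally takes much longer than five minutes to develop. To explain the result, injury would also have to grow steadily across 32 to 37°C, where heat damage is implausible. Flat solvent blanks would further exclude spontaneous shedding or settling as the source of the slopes.

The larger issue is that the cell experiences warming everywhere at once. Its lipids become less ordered, while ionomycin carries calcium faster and scramblase and calpain activities can rise. A rough doubling or tripling of such rates over ten degrees is ordinary, and could account for much or all of the trend. Agreement between patman and TMA-DPH supports a real change in order, but almost any two properties that change steadily with temperature will correlate. This leaves the comparison valid while limiting its causal meaning.

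The write-up can conclude that ionomycin-stimulated shedding, as measured by scatter, accelerates from 32 to 42°C, that membrane order decreases over the same range, and that the two are inversely correlated. It can describe this as consistent with looser lipid packing favoring release. It cannot conclude that order controls the rate. That would require changing order at a fixed temperature, for example by cholesterol depletion and restoration, while confirming a comparable calcium rise.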